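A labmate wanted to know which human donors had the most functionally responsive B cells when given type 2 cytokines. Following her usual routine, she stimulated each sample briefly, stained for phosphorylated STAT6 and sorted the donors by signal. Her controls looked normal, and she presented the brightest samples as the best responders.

Her brightest samples may include weak responders. A shortened form of IL-13Rα1, more abundant in some people, lets STAT6 become phosphorylated while dampening what follows.

She should keep each donor's purified B cells for about 24 hours in parallel wells, with and without cytokine. Subtracting the untreated well's CD23-positive percentage from the treated well's gives the value to rank, leaving pSTAT6 as a secondary check. Few donors underpin this advice, and IL-4 can bypass the affected receptor, so she should compare both readouts for each cytokine.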